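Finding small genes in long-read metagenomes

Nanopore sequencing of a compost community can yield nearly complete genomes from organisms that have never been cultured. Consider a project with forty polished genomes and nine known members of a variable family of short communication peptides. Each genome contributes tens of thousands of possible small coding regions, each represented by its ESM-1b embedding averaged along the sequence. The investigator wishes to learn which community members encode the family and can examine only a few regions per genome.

Assembly from a mixed sample leaves the search problem unchanged, since one true gene must still outrank a vast number of unrelated sequences. Cosine similarity, the customary score, compares only vector directions. Under these conditions it can exclude a family member from every query's shortlist, so an empty result is weak evidence of absence. Discarded vector length is the suspected cause, though this is unproven.

Store the averaged embeddings without rescaling. Within each genome, subtract each candidate vector from the query vector, sum the absolute differences, and list the lowest totals first. This is Manhattan distance. Euclidean distance behaves similarly, but database settings deserve attention, because automatic unit normalization turns its ranking back into that of cosine. Give priority to regions placed first or second by several queries and clearly separated from the remainder.

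The supporting evidence is narrow, and not all groups see the same benefit. Before interpreting negatives, plant known members in one complete genome's candidate set and verify that other members retrieve them within five places. A few hundred decoys can conceal the failure. Let this control decide the metric.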